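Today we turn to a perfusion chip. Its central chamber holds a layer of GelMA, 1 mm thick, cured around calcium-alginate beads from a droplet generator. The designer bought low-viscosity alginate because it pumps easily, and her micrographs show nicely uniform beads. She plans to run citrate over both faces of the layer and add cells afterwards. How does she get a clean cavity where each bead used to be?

She should begin by shortening the alginate. Citrate will liquefy her beads, but chains of around 170 kDa can stay caged in the GelMA, however fresh the buffer outside. So, before making droplets, she stirs the alginate at 20 mg/mL and 80 °C, covered, for three days. At roughly 16 kDa, it can leave a layer this thin during a 48-hour leach. Not every lab sees the same outcome, so when you try this, build pilot chips with fluorescent alginate, heated and unheated, and image the middle before and after washing.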